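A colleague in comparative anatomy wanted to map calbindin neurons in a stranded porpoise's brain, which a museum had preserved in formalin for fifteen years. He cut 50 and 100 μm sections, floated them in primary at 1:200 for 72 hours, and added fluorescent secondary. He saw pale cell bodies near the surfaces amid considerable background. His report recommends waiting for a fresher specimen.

The recommendation is premature, because one incubation cannot distinguish lost antigen from inadequate antibody delivery. Similar staining in long-preserved human brain often improves when the primary is replaced once or twice, without retrieval or clearing. That experience is mainly descriptive, and its transfer to porpoise needs testing.

He should start again with 18–24 hours of ultraviolet illumination in phosphate-buffered saline to suppress the tissue's own fluorescence. After permeabilizing and blocking, he should retain the 1:200 dilution but prepare it anew for each 72-hour period, with agitation at 4 °C. The thinner sections should start with two periods. The thicker ones should get three, followed after washing by two separate two-hour applications of secondary at room temperature.

Serial sections given one, two or three periods, with primary omitted from controls, will show whether neurons emerge throughout the depth at unchanged microscope settings. If they do not, another calbindin antibody is the next thing to try, particularly as this one may bind the porpoise protein poorly.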